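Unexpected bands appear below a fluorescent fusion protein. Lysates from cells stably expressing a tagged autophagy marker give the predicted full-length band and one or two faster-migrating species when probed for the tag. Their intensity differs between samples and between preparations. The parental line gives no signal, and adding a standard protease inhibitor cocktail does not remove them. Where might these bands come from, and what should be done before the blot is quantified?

They are most likely tag-containing products of lysosomal degradation. Fluorescent proteins resist proteolysis, leaving free tag near 27 kDa, and inhibitors added at lysis cannot undo this. Depending on the construct and cells, a tandem RFP-GFP tag can instead be released in one piece near 54 kDa, with no free GFP. Cleavage during extraction and internal translation initiation are also possible, and mCherry-type tags can split at the chromophore when boiled.

Before quantifying:

1. Run a tag-only control to identify free tag. An intact tandem tag should react with both GFP and RFP antibodies.
2. Test an ATG knockout or saturating bafilomycin, which should reduce or prevent the increase in autophagic fragments on induction.
3. Split one sample between normal lysis and immediate TCA precipitation to reveal extraction damage, and compare boiling with 70°C for ten minutes.
4. Standardise cell density, feeding and handling.

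If the free tag, whether single or tandem, is autophagy dependent, report free/(free + full-length) from unsaturated exposures, keeping unexplained bands separate.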